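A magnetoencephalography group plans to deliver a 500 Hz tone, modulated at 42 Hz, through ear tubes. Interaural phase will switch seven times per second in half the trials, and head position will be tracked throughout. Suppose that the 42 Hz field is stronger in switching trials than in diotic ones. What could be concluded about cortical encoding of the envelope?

Model answer: Two responses are being evoked, and frequency alone is trusted to tell them apart. When different things coincide on the only scale measured, their total passes for one of them. On immunoblots, two fragments of the cell-death protein gasdermin D can run almost together, and measuring both overstates the pore-forming one.

Here the shared band is the 42 Hz bin. The switching response is not sinusoidal, and its sixth harmonic lies there, so a stronger field need not mean better envelope encoding.

In EEG at similar rates, periodic switching modestly enlarges the measured envelope response, despite the suppression that isolated changes can cause. Harmonics may be responsible. For magnetic recordings this is only a suspicion, and the direction depends on relative phase.

The group should therefore withhold its conclusion and inspect 35 and 49 Hz. Switching-only peaks comparable to the difference between conditions would make overlap plausible, in which case envelope encoding should be measured from diotic trials. For comparing conditions, it should pilot modulation at 84 Hz, where harmonics should be much weaker, and verify this at 77 and 91 Hz.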